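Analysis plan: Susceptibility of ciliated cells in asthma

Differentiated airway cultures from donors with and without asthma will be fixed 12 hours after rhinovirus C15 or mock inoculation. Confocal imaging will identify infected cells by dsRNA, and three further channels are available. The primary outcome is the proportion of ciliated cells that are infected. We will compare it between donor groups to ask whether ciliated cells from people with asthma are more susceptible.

The obvious choice is to count infection among cells with acetylated α-tubulin tufts. However, infection can erase that apical staining while sparing FOXJ1, removing infected cells from the count and making the more damaged group seem less susceptible. We will instead divide dsRNA-positive, FOXJ1-positive cells by all FOXJ1-positive cells for each donor. Tuft status will be a separate outcome. Since evidence from other groups is inconsistent, the analyst must check in both donor groups that FOXJ1 holds steady relative to mocks, and whether tuft loss is concentrated in infected cells.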